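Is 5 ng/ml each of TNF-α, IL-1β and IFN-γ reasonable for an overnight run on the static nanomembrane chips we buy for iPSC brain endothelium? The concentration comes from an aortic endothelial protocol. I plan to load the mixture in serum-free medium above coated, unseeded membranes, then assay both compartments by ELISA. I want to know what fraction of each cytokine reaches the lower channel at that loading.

People usually lift a concentration from another endothelial protocol, which risks injuring these brain cells when the aim is activation. For one iPSC line, serum-free on static chips, just 25 pg/ml each overnight breaks most barriers, and 50 to 100 causes cell loss. Seeded chips therefore need titrating from 1 pg/ml.

Your membranes are unseeded, so there is nothing to injure, and the concentration only has to suit your measurement. Use 5 ng/ml each, keep some starting solution as a reference, and dilute the samples into each ELISA's standard range.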